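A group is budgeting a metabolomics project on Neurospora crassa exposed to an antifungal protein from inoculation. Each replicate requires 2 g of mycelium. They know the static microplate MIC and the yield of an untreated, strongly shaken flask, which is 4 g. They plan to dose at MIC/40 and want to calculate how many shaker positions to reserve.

A quick estimate of one flask per replicate assumes that MIC/40 spares half the growth. Each flask yields 4f grams, where f is the treated-to-control biomass ratio, so a replicate needs 2/(4f) flasks, rounded up. Static wells never measured f. Even in richer, more heavily seeded flasks, it can be about 0.05 at MIC/130, requiring ten flasks, and zero at MIC/60, where no number suffices. Evidence is limited, so measure f under final conditions, halving from MIC/16 to MIC/1,000, before reserving anything. For acute responses only, briefly treat pregrown mycelium instead.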